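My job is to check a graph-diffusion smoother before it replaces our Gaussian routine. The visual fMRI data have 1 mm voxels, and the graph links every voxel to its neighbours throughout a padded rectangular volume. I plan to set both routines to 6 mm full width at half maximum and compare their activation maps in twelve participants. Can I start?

Two different operations share one nominal setting, which makes me ask whether they really do equal work. If they don't, a score can reward the gentler one. That happens when a graph is cut at cortical surfaces: fewer voxels get averaged at a given width, and reduced blurring passes for anatomical accuracy.

But that requires missing connections, and this graph has none near the brain. Diffusion through a uniform, unbounded volume produces a Gaussian, and a finely sampled, padded grid closely approximates that case. Width therefore fixes the averaging for both routines.

I'll go ahead at 6 mm, use identical statistical models and thresholds, and compare the maps participant by participant. They should agree closely.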